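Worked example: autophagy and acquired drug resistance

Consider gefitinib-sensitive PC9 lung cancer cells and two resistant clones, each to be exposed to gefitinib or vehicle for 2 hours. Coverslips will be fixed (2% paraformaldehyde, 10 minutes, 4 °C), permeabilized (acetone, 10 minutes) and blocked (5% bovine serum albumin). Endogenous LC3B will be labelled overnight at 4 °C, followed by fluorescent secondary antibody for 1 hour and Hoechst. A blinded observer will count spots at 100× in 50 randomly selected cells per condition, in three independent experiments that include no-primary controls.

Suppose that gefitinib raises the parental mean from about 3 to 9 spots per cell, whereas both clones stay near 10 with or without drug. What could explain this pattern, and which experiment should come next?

A parental PC9 cell meeting gefitinib loses much of its EGFR signalling within minutes. As AKT and mTORC1 activity fall, ULK1 is released from inhibition and LC3B becomes attached to forming autophagosomes. These take roughly ten minutes to build and tens of minutes to clear, so two hours is ample for a rise from 3 to 9 spots. A resistant cell may keep mTORC1 active and barely register the drug.

An LC3B molecule is visible as part of a spot only between recruitment and its release or digestion. The count therefore reflects formation rate multiplied by lifetime. A resistant cell could reach 10 spots by making autophagosomes about three times faster, or by clearing them three times more slowly. Both changes are plausible, and they imply opposite conclusions about autophagic activity.

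At harvest, the molecule experiences cooling, light cross-linking and then acetone, which extracts lipids and could remove some LC3B. Cooling largely halts trafficking, however, and leaves little opportunity for new autophagosomes to form. Extraction would have to differ severalfold between conditions to create this pattern, which is unlikely with identical handling. The parental response also shows that the preparation preserves inducible spots, and ten per cell is well within the countable range.

The likeliest reading is that gefitinib induces autophagy in parental cells, while the clones hold a larger, drug-insensitive pool of LC3B structures. Whether that pool reflects high basal autophagy or impaired clearance requires a flux experiment. All three lines should receive vehicle or gefitinib for two hours, with and without a saturating dose of bafilomycin A1, around 100 nM, followed by spot counts and LC3B-II and p62 immunoblots. Greater LC3B-II accumulation with bafilomycin in the clones than in vehicle-treated parental cells would indicate raised basal flux. Little further accumulation would indicate that clearance was already impaired.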